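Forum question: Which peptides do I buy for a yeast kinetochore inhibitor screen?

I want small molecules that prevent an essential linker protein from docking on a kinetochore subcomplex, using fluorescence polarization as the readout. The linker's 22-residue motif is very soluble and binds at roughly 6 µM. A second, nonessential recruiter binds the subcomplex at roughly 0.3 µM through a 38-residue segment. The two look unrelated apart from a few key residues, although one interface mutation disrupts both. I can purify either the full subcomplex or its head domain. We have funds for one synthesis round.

Best answer: The usual approach is to label the linker motif, but that stakes your only order on a weak tracer that may not dissolve. At 1 µM protein, only about a seventh would be bound, and adding more protein costs material and makes inhibitors look weaker. Even very soluble peptides can become insoluble with a dye placed away from the motif. This varies with the peptide, dye and position, and only testing settles it.

Label the nonessential recruiter instead. The tracer's job is to report occupancy of the site, whatever its importance in the cell.

1. Review every partner that might share the site. Common key residues and a mutation that disrupts both interactions are good evidence, despite low overall similarity.

2. Order the 38-residue segment with fluorescein, without trimming it, provided it looks likely to stay soluble. Order the linker motif unlabeled. Buy a labeled linker only if money remains.

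3. Verify tracer solubility and measure its Kd by titrating protein. Start with the head domain if it carries the exposed site, because autoinhibitory segments in the full subcomplex can mask binding.

4. Use total protein P = Kd × f/(1 − f) + f × L, with total tracer L and bound fraction f near 0.5. A measured Kd of 0.3 µM with 50 nM tracer would call for about 0.33 µM.

5. Titrate unlabeled linker to around 120 µM, twenty times its expected inhibition constant. Polarization must drop sigmoidally toward the free-tracer level. This is both the test of your substitute and your positive control. Fit the full competitive equilibrium, as the IC50 overstates the inhibition constant.

6. Cross-check affinities by calorimetry without labels. Values may differ severalfold, so base concentrations on your polarization curve, revalidated in plates with DMSO.

7. Test hits in a linker pull-down. Mutually exclusive binding does not establish identical contacts, so hits may block both partners, while linker-selective compounds may go undetected.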